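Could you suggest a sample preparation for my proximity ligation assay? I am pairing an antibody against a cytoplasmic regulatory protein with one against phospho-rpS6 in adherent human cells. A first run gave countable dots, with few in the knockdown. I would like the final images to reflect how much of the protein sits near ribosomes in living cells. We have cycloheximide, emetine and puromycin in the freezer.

Use cycloheximide at 100 µg/ml for 15 minutes at 37 °C, then fix promptly. Expect about the untreated signal. A harder block can lower it, because ribosomes held on mRNA may still lose partners that need active translation. Emetine and prolonged, high-dose cycloheximide can both do this while inducing eIF2α phosphorylation, a marker of initiation arrest.

1. Keep vehicle-only coverslips as your reference.
2. Blot parallel cultures for phosphorylated and total eIF2α. Include your protein and phosphorylated and total rpS6, since epitope abundance affects counts.
3. From dots per cell, calculate retained signal as (treated − knockdown)/(vehicle − knockdown).
4. Accept the treatment if retention is near one and eIF2α phosphorylation stays at baseline. Otherwise, shorten it, lower the dose or omit it.
5. Test translation dependence in separate arms, using puromycin and one hour of cycloheximide at 200 µg/ml.
6. Confirm on sucrose gradients that the protein follows polysomes after mild cycloheximide and leaves them after puromycin.

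This guidance rests on one protein, so let your own controls decide.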